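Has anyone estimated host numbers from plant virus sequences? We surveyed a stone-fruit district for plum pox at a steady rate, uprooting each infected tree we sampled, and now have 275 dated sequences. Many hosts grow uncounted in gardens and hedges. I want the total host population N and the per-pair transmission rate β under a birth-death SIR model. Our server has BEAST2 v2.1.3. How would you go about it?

Early epidemic growth depends on the product βN, so many hosts transmitting slowly can resemble fewer hosts transmitting quickly. Large errors can therefore hide in a convincing fit. With default priors, your BEAST2 version tends to land around five times too high on N and ten times too low on β, even when posteriors move away from the priors. The trade-off does not explain that direction, which remains unresolved.

I would take removal and sampling rates from BEAST2, then add approximate Bayesian computation with a tree-shape kernel. It is weaker on those rates but tends to recover your two targets much better.

Start with a bifurcating maximum-likelihood phylogeny, rooted and time-scaled from your survey dates. Whenever you propose parameters, simulate about ten phylogenies and drop tips at random until 275 remain. Ladderize each, including yours, and express its branches in units of their mean length.

To compare two phylogenies, pair every internal node in one with every internal node in the other. Each pair contributes Δ = λ·exp(−d²/σ)·(1 + Δleft)(1 + Δright), where d² is the summed squared difference between corresponding child branches. Use zero for tips or differing child configurations, and try λ = 0.35 and σ = 2 first. The total is K. Normalize it as K(A,B)/√[K(A,A)K(B,B)] and average over the simulations to get k, which stops one lucky phylogeny from trapping the chain.

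Move with probability min(1, exp[2(k_new − k_old)/τ]). Nonuniform priors or asymmetric proposals need their ratios included. Allow about 10,000 iterations, setting τ = 0.01 + 0.01·exp(−0.0025t) at iteration t, or lower if scores are nearly flat.

Afterwards, plot N against β. Comparable products with more hosts from BEAST2 suggest the bias, but don't simply divide by five. Groups have had mixed results, so run both pipelines on alignments simulated to mimic your survey. Check the homogeneous mixing assumption too, since aphid spread can be very local.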